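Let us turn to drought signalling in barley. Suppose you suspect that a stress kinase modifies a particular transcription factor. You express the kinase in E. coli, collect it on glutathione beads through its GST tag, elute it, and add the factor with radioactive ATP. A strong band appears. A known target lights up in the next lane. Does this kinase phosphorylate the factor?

Most of you would repeat the reaction with a catalytically dead mutant, see a blank lane, and say yes. Keep that control, but think about what it can distinguish. A GST fusion can accept a protein that the free kinase ignores, while treating its known target quite normally. Killing the active site removes both activities.

So you have to vary the tag. Divide your preparation, cut GST off one portion, and clear away the tag and protease. Handle the other portion identically without protease, and confirm on a stained gel that the kinase is intact. Make a His-tagged version too. Give all three both substrates, using equal molar amounts, times and exposures, within the linear range.

Now subtract background and divide the factor's signal by the known target's. Why divide? Because an enzyme that has merely weakened loses both signals together. If the ratio holds, and your dead mutant is blank, you have direct phosphorylation in vitro. If only the factor's band vanishes, it depended on the fusion preparation. What happens in a thirsty plant needs separate experiments.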